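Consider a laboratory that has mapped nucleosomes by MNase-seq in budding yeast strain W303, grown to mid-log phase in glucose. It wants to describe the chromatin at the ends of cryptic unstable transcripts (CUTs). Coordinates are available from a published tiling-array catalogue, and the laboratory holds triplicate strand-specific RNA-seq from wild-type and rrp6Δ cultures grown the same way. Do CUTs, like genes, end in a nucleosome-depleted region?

Begin by establishing which entries accumulate without Rrp6, since that response defines a CUT. An array catalogue may include stable transcripts, which have 3′ depletion. If the remainder are flat, even a fifth of the list can supply most of a dip in the average.

Scale coverage per ten million mapped reads, average the replicates, and calculate (mutant + 1)/(wild type + 1) at each nucleotide. Confirm entries showing a sustained rise of about twofold or more. Among the rest, good coverage without a rise argues against membership, while poor coverage leaves the matter undecided.

Next, plot occupancy separately for the full, confirmed and unconfirmed sets in unscaled 500 bp windows around each end. Add coding genes and stable noncoding transcripts as references, and repeat at nearby cutoffs.

Describe CUTs from the confirmed curve. A dip concentrated in unconfirmed entries should not be credited to the class. One that persists among confirmed entries calls for checks of neighbouring genes and MNase bias. Report a flat curve as showing no well-defined 3′ depleted region, because imprecise ends can blur real depletion.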